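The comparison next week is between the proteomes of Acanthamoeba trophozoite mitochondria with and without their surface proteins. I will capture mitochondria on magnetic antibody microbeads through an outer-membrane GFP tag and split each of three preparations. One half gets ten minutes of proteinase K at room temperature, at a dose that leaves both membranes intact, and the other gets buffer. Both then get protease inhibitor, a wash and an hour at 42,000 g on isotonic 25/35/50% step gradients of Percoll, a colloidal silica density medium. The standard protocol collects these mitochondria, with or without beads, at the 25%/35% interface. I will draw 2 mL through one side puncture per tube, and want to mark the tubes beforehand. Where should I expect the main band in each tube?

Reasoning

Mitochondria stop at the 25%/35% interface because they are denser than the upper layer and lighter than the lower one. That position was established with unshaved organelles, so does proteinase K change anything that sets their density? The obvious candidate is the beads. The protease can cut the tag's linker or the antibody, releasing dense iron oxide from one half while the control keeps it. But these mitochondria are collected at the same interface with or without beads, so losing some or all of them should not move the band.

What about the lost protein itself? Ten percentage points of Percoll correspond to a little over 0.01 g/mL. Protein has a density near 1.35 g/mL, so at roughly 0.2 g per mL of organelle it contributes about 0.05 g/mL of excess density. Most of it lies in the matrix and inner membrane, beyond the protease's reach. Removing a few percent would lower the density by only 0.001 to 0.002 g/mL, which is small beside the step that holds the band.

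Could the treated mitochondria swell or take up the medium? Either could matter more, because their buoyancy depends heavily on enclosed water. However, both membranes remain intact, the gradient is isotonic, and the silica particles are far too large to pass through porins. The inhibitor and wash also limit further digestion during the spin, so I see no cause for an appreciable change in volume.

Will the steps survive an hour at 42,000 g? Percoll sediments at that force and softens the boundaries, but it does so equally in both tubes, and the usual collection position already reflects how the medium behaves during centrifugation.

Is that enough to trust the standard mark for a treatment it never covered? My estimate counts the protein removed, but leaves out anything besides beads that was anchored through it. Nothing in the description tells me what else clings to these organelles, so I cannot reason my way to their final density.

What fills the gap is an empirical point about this method: lightly digested Acanthamoeba mitochondria generally pass through 35% Percoll and stop above the 50% layer, while remaining intact. The proposed explanation is that the protease frees light membranes from other organelles that had been buoying them up. That cause is unconfirmed, and there is little evidence on how widely the behaviour holds across strains.

I therefore expect the main band at 35%/50% after proteinase K and at 25%/35% after buffer, and would mark the tubes accordingly. My confidence is moderate, so confirm the positions with a small paired pilot, testing both interfaces for an internal mitochondrial marker, before committing the three preparations.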